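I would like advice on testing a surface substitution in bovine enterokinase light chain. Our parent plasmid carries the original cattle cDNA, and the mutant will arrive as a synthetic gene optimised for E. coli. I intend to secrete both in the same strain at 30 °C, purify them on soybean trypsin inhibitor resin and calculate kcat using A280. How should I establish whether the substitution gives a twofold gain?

Your two genes differ in codon usage throughout, as well as at the residue you care about. For this enzyme, different gene versions can give severalfold differences in apparent kcat for an identical protein, even after inhibitor-resin purification. The cause might be a changed active fraction, or batch variation magnified by fitting. Either could imitate a twofold gain.

Introduce the substitution into the cattle cDNA, or revert it in the synthetic gene, to obtain a pair with one coding background. Keep your shared strain and temperature, and use the same induction and purification.

Purify each protein from at least two separate cultures and assay them side by side, with substrate spanning well below to well above Km. Compare both kcat and kcat/Km with the scatter between preparations. If you can titrate active sites, calculate kcat as Vmax divided by that concentration.

Then repeat the pair at another expression temperature, since a matched ratio can still reverse. Claim the gain if it stands clear of the scatter both times, and otherwise report it as unresolved or dependent on conditions.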